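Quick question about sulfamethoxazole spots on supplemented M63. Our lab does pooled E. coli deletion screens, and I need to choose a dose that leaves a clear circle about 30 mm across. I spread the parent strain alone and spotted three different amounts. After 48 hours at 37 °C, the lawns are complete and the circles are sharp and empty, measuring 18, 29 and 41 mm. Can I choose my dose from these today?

Yes, take the dose that gave 29 mm. An empty sulfonamide zone at 48 hours misleads when you are searching a library for resistant mutants, because those cells may remain partly inhibited and need about a week to form colonies. Your plates carry only the parent, and you are measuring where its lawn stops. That lawn has already grown, so your measurement does not depend on any slow colony appearing. Record the diameters and reading time, and keep the same medium, cell density and spot volume when you use that dose.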